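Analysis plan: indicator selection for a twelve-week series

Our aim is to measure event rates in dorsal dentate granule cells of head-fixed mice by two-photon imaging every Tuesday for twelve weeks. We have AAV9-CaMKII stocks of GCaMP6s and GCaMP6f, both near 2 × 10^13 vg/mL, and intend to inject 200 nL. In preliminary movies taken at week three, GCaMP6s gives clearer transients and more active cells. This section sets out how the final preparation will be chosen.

Preparations will be ranked by seizure risk first and signal second, with GCaMP6f as the default. At this dose, GCaMP6s in granule cells can produce generalized seizures, whereas GCaMP6f seldom does. Clear week-three movies offer no reassurance, since seizures usually peak in weeks six to eight and then mostly subside. We will pilot dilutions in implanted mice for twelve weeks, recording EEG, EMG and video for 24–48 hours each week beside GFP controls. We will adopt the lowest dose with usable signals and no detected seizures, since the sparse evidence does not establish that GCaMP6f is harmless.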